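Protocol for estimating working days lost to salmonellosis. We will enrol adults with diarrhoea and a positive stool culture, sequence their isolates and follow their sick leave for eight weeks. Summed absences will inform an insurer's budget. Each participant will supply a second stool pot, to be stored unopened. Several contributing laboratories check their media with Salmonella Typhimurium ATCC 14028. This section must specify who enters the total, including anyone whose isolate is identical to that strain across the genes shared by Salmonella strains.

Matching participants will enter as provisional cases. Within the ATCC 14028 lineage, patients with no known laboratory link often yield isolates whose shared genes are identical to stocks. Automatic exclusion would risk deleting real illness and understating lost days.

For each match, we will establish which handling laboratories held the strain and used it simultaneously, and ask about laboratory, biological waste, food and animal exposure. After removing contaminating DNA, we will compare genes of 300 base pairs upwards with the reference. Engineered transposons indicate a laboratory source, which could still mean infection. Acquired natural plasmids or prophages lean towards time outside without proving it, and most genomes offer neither clue.

Classification will rest chiefly on culturing the second pot in a laboratory lacking the strain. Regrowth verified by sequencing confirms the case. No growth plus simultaneous handling of the control will prompt a batch audit for suspected contamination. Other negatives remain unresolved.

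We will show provisional cases' days separately and subtract them only when independent evidence indicates contamination.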